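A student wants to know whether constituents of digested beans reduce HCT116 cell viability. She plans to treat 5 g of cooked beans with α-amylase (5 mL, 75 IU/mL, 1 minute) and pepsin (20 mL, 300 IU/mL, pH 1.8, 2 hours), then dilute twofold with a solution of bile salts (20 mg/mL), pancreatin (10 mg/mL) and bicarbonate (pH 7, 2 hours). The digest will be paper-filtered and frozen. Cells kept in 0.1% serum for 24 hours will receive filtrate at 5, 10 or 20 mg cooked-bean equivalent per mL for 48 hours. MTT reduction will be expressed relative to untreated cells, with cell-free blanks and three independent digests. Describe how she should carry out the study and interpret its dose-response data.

She needs to add a bean-free digest, because the digestion reagents alone will probably lower MTT reduction in a dose-dependent way.

The final digest is roughly 60 mL, containing about 83 mg/mL beans, 10 mg/mL bile salts and 5 mg/mL pancreatin. Her doses therefore make up 6–24% of the medium and deliver roughly 0.6–2.4 mg/mL bile salts and 0.3–1.2 mg/mL pancreatin. Bile salts at these millimolar levels can damage cells, and active proteases can detach them, especially with so little serum for protection. Paper filtration and freezing remove neither. Untreated cells and cell-free blanks cannot reveal this toxicity, and three digests would simply reproduce it.

She should take water through the whole procedure alongside each bean digest and test both at matching dilutions. If this control kills most cells, she must inactivate the enzymes and reduce or remove the bile salts in both preparations, then retest. Only a further fall in MTT signal below a well-tolerated, matched control would support an effect of bean constituents.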